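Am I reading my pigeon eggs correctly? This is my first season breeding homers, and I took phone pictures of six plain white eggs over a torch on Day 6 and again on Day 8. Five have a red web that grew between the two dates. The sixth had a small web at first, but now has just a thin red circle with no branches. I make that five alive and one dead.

Yes, that is the right reading. Spreading vessels mean a growing embryo, and a blood ring replacing them means it has died. You would have reason to distrust missing vessels if you were photographing dark or mottled eggs, where the shell can mask them and a crisp air-cell border is the more useful sign of life. Yours are plain white, and your pictures already show the blood clearly, so the ordinary rule holds. Take one more look at the sixth over the torch, remove it if unchanged, and leave the other five incubating.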